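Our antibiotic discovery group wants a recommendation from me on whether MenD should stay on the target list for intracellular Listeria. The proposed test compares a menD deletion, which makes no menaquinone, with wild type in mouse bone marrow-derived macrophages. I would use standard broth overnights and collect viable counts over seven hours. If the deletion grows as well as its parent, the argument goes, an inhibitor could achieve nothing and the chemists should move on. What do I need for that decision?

The recommendation rests on what a normal growth curve would mean, and from broth cultures it would mean little. This mutant multiplies normally in macrophages for several hours after rich broth, but is impaired after growth with limiting menaquinone. Leftover cofactor probably pays for those first doublings. We could discard a target because of how I grew the inoculum. The deletion is also severely attenuated in multiday plaque assays and in mice, which already argues against dropping it.

So the test has to include limited cells from the outset.

First, I'll prepare each strain in rich broth, in minimal medium with plenty of menaquinone, and in that medium with just 25 ng/ml. The mutant needs some to grow there at all. The well-supplied minimal culture lets me tell cofactor shortage from a change of medium.

Next, I'll match the inocula by viable count and infect duplicate sets of macrophages, giving one set 50 μg/ml menaquinone and the other solvent alone. Rescue is what would tie a defect to the product of the pathway we hope to inhibit.

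Then I'll count intracellular bacteria shortly after entry and at intervals up to seven hours. Growth is each later count divided by that first count, compared with identically treated wild type. Limited mutants get in slightly less well, and I mustn't sell that to the chemists as a replication defect.

Finally, I'll fix the decision rules now. Normal growth from broth will not remove MenD from the list. If the mutant fails even after ample supply, or add-back has no effect, I'll hold the recommendation while I examine the medium, starvation damage, menaquinone delivery and possible missing intermediates. If the defect appears only after limitation and add-back reverses it, I'll recommend keeping MenD and report that the need for it in this assay depends on prior menaquinone supply.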